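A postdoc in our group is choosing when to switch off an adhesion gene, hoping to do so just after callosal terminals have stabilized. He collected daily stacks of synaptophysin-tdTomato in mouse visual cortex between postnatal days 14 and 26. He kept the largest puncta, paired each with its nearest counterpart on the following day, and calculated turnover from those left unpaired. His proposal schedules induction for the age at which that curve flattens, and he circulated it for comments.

The curve cannot justify that date. Presynaptic puncta in young cortex change position, split and merge on a scale of minutes, and mobile ones might cover tens of micrometers in an hour. A surviving punctum can therefore go unpaired twice, once where it was and once where it arrived. Because travel declines with age, the curve could flatten simply because puncta move less. Keeping the largest ones leaves this ambiguity, as some of them move too. Allowing more distant pairs would substitute mistaken identities.

He should first reanalyze his existing images for abundance. Using vessel shadows to recover the same volume, he should count in 3D with one set of parameters, starting with diameters from 0.5 to 5 µm. Any session with bone encroachment or a change in mean punctum intensity should go. Density is count/volume, and its percentage change is 100 × (new − old)/old. He should view fields separately before pooling, account for those from the same mouse, and average over three days if needed. A plateau here means only that gains balance losses.

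He should then film the candidate ages, taking stacks at 30-second intervals for as long as 30 minutes. In 3D tracks, a starting threshold for movement is 0.1 µm/s, checked against the jitter of still puncta. A Gaussian mixture fitted to diameters will define small and large classes, each needing a moving fraction over the same time window. Movers also need a speed, plus path length and net displacement divided by recording time. Splitting and merging each get their own rate, 100 × events/(puncta × minutes).

He can then time induction to a density plateau or to reduced mobility, stating which he chose. Neither proves that synapses have stabilized. Hourly travel is an extrapolation from sparse evidence, so his own recordings should decide whether overnight pairing becomes defensible at older ages.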